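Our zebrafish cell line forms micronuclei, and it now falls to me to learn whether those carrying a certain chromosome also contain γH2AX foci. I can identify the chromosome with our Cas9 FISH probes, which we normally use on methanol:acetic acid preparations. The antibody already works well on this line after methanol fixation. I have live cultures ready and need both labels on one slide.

If I begin with our normal preparation, acid will strip out histones and damaged micronuclei could look clean. Bound antibodies, though, can ride out that treatment with no crosslinker. I'll therefore do my usual methanol fixation and staining, right through the secondary, then give 20 minutes in 1:1 methanol:acetic acid at −20°C, rinse in PBS and start FISH. I expect about as many foci, perhaps less distinct and with lower measured colocalization. Others have had uneven success, and fish micronuclei are untested, so I'll first compare finished slides with methanol-only ones.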